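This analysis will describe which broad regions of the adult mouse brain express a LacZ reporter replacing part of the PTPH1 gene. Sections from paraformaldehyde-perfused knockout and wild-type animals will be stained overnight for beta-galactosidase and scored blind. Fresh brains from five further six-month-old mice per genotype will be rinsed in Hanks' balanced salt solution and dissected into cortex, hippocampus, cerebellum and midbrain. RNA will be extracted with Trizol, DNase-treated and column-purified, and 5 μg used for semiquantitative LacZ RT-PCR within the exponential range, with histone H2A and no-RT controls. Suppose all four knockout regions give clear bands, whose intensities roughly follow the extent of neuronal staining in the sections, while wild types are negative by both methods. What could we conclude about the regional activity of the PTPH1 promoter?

The first thing I would consider is whether either signal could arise without reporter expression. Brain has endogenous lysosomal beta-galactosidase, which can show after overnight staining, but it would have to appear only in knockouts to mislead you, and your wild types are negative. For the PCR, genomic DNA matters because LacZ has no introns and wild types lack the template altogether. DNase treatment and clean no-RT controls deal with that. Agreement between an enzyme stain and an RNA assay in separate animals makes either artefact very unlikely.

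The other question is how faithfully the reporter follows the native gene. Replacing part of PTPH1 could remove a regulatory element, a retained selection cassette could influence transcription, and loss of the protein could feed back on its promoter. These could shift levels, but to overturn your broad map they would have to create neuronal expression in a whole region that is normally silent. Nothing here suggests that, and a reporter in the native locus is a reasonable guide at this resolution. In situ hybridisation in wild types would be useful if you later wanted to make finer claims.

With the no-RT controls clean, you could conclude that the PTPH1 promoter, as read by this reporter, is active in adult cortex, hippocampus, cerebellum and midbrain, with expression in neurons and regional differences that broadly agree between the two methods. Keep the ranking approximate, since each band averages the number of expressing cells and their individual output across the dissected tissue. The result would not give precise fold differences or PTPH1 protein levels, but it would support the regional description you are after.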